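When does finding nothing mean that nothing was there? Take a protein fused to a nuclease, so that cuts reveal where it sits on DNA. Shorten the link between them and the cuts can vanish, probably because the nuclease falls short of the DNA. You'd be tempted to deny the binding.

Or take a mycobacterial gene that you can delete only after supplying a spare copy. It looks essential, yet sometimes you can remove the spare and the cells thrive. Possibly it only helped them through selection. The mechanisms differ, but each procedure seems to set an entrance requirement that we never meant to test.

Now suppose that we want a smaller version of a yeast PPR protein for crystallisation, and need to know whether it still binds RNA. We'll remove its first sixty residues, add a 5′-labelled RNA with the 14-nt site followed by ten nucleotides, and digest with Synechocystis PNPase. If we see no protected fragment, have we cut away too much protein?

What's our unintended requirement? The nuclease had to reach, the mutant had to get through selection, and our protein has to stop an enzyme in mid-run. Those ten nucleotides let PNPase get going, and it may continue through the site, probably sweeping the protein off. Even the intact protein might fail, so we could be discarding a perfectly good construct.

Laboratories don't all find this, so check it. Test both proteins on that RNA and on one finishing zero or one nucleotide after the site, with a 3′ hydroxyl. On the short RNA, look for dose-dependent survival of the full-length band relative to protein alone, with BSA and nonbinding RNA as negative controls. If the smaller protein protects it even partly, keep the construct. If it doesn't, run a gel shift on that RNA before giving it up.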